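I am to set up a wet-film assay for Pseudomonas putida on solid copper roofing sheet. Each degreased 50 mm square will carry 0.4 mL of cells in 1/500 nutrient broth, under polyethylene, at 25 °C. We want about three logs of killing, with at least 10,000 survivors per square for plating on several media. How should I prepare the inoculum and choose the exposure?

That many survivors means loading many more cells than usual onto an agent supplied by a solid. With a single measured dose, adding targets leaves less for each. A source that replaces what is taken up need not run short, so dividing the dissolved amount among the targets can predict protection that never arrives.

Here the sheet is the source. If I lengthened the exposure to allow for cells mopping up copper, I could overshoot and lose the survivors I need.

For agar-grown E. coli on copper, the log reduction can stay about level from 10^5 to 10^9 cfu/mL, perhaps because the metal keeps releasing ions and also kills by contact. That explanation is untested, laboratories disagree about the effect, and for Pseudomonas it is only my starting guess.

I'll settle the pre-culture first and use plates throughout, since broth-grown E. coli is harder to kill and my organism may be too. Expected survivors are density × volume × 10^(−R), where R is the log reduction, so 10^8 cfu/mL should leave 40,000 at R = 3. A time course will locate that exposure. Then I'll run 10^6, 10^7 and 10^8 cfu/mL together, from three independent cultures with matched inert controls, and regress R on log density. If the slope's confidence interval excludes a half-log change across that range, I'll set survivor numbers by density and the kill by time.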